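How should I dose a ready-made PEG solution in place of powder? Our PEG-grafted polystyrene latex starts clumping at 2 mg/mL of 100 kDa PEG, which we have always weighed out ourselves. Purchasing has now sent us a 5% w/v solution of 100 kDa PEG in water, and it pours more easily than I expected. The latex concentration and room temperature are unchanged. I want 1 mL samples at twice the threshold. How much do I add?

Add 80 µL per 1 mL of final sample. A 5% w/v solution is 50 mg/mL, and you want 4 mg/mL.

A much larger dose is needed when grafted latex is switched from long PEG to short chains of 2–8 kDa, where onset can rise 40–50-fold. Both of your products are 100 kDa, so your existing threshold carries over and ordinary dilution arithmetic is all you need. Keep the final bead and salt concentrations as before, and look for clusters in your usual way.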